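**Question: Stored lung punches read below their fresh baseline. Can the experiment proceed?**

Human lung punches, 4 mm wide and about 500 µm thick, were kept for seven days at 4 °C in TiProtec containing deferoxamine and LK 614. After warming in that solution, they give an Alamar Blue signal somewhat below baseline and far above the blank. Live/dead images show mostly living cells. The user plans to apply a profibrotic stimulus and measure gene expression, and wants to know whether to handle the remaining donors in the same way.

Yes, proceed with the present recipe.

The iron chelators in TiProtec become a concern when lung slices stay cold for three to four weeks and are then warmed in their storage solution. Under those conditions, metabolism can be much lower than it would be without chelators, even though staining looks reassuring.

These punches were stored for seven days. Through two weeks, metabolism and fibrotic responsiveness are preserved about equally with or without chelators, so removing them is unlikely to raise the signal. Some decline from baseline is an ordinary cost of refrigeration. Chelators may also keep gene expression closer to that of fresh tissue during short storage, although support for this is limited and applies to tissue before rewarming.

Use the normal procedure for the remaining donors.

1. Let the slices recover overnight in culture medium, and take a baseline Alamar Blue reading for each donor.
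2. Assign punches from the same slice at random to the stimulus, vehicle and quality-control groups.
3. Supplement TiProtec freshly with 100 µM deferoxamine and 20 µM LK 614, and include 1% penicillin/streptomycin.
4. Keep each punch in 500 µL at 4 °C for the seven days, with no solution changes.
5. Move the punches to 37 °C for three hours, still in that solution.
6. Test three quality-control punches with Alamar Blue for two hours in warm DMEM/F-12 without phenol red.
7. Record the percentage retained as 100 × (stored signal − blank) / (baseline signal − blank).
8. Transfer the experimental punches to culture medium, apply stimulus or vehicle, and compare expression within each donor.

Make sure that stimulated and vehicle punches share the same storage history, so that changes caused by the cold are not attributed to the treatment. The current batch can go straight on to stimulation.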